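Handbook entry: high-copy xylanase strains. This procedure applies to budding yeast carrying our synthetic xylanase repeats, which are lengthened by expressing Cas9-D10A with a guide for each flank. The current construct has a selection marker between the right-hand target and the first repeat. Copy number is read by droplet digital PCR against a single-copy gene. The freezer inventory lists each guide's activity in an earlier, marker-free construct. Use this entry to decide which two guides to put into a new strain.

Solo gains do not add predictably: two strong nicks can underperform or fail, while a nearly silent guide can multiply a strong partner's effect.

1. Remeasure each guide alone in this construct, because the marker may change its strength.
2. Pair a strong guide with moderate and weak partners on the opposite flank, since unequal nicks tend to cooperate.
3. Run pairs, singles and a no-guide control in triplicate, because evidence is limited and no best ratio is known.
4. Keep the pair with the highest (final copies − initial copies) / generations, since absolute gain determines dosage.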